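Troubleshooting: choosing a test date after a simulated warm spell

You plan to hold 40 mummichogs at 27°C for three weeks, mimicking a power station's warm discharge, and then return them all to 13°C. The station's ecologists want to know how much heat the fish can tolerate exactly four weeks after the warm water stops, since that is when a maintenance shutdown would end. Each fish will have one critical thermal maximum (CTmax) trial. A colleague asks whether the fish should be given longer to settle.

A fish's heat tolerance in cold water can reflect its treatment a month earlier. Mummichogs acclimated and tested at 28°C, then held for four weeks or more at 12°C, have a CTmax roughly 1°C above that of fish tested cold first.

**When it needs fixing.** This matters when the reading is meant to describe cold acclimation regardless of history, or when fish tested in opposite orders are pooled. In those cases, check the schedule against matched fish kept cold before relying on it.

**Diagnosis here.** The ecologists are asking about day 28 after warm exposure, and every fish will have exactly that history. Any tolerance left over from the warm spell belongs in the answer. Waiting longer would describe a date after the station had restarted, and subtracting a correction would discard part of what they want measured.

**Action.** Use the same heating rate and loss-of-equilibrium endpoint for all fish. Test on day 28 as planned, and report the mean and its confidence interval as CTmax four weeks after the warm spell.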